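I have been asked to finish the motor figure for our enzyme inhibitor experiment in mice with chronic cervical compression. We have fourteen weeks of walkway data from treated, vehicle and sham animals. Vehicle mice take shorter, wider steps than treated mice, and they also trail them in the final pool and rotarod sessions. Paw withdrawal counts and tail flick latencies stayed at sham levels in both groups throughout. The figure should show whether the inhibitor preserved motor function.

First I compare sensitivity across the groups, and it matches for both touch and heat. Gait can rank animals backwards when a treatment leaves them capable but sore, so that they guard their paws. Nothing here indicates that, and swimming and rotarod put the groups in the same order as walking does. I'll therefore analyze stride length and stance width as ordinary motor outcomes, averaging runs within each mouse and comparing trajectories against shams. The figure can present the vehicle group's poorer gait as a greater motor deficit, with no extra experiments.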